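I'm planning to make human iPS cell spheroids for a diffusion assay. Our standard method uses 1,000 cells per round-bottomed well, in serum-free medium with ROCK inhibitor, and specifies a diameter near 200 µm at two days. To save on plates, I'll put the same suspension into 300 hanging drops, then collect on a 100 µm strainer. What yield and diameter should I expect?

Your reference diameter comes from a method that shares your medium but uses another vessel. A vessel can help determine whether cells meet and merge, so the same suspension needn't build the same object elsewhere.

The tempting answer, 300 spheroids of 200 µm, requires each drop to do what a well does. There is reason to doubt that. Mouse embryonic stem cells in serum-free N2B27 form one aggregate in a round-bottomed well, yet typically form multiple unequal ones in hanging drops of about 800–1,000 cells. Drops with serum and LIF give just one. The explanation is unknown, so for your human cells this is only a suspicion. If it applies, you'll make more and smaller spheroids, and the strainer may remove enough to disguise the fact.

Run a pilot in your own medium, including the inhibitor. Photograph about ten intact drops just before collection, measure all the spheroids, and find the mean number per drop, k. Predict yield as 300 × k × the fraction recovered. For equal spheres, diameter scales as k^(-1/3), so four per drop would measure about 126 µm, with real ones scattered in size. Choose the mesh from those images. If the assay needs one consistent diameter, stay with the wells.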